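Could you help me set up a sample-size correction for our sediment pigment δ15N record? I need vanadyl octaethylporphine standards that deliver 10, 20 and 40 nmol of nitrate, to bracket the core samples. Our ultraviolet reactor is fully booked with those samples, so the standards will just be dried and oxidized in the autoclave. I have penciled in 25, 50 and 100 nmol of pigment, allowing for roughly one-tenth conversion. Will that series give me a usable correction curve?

First make your oxidant 0.05 M potassium persulfate in 0.5 M NaOH, and cut the aliquots to 2.5, 5 and 10 nmol, one quarter of each nitrate target. With that much base, this standard converts almost completely without irradiation. Your allowance probably traces to a less alkaline recipe, and your series would deliver around 100 to 400 nmol, entirely missing the range you want to correct. Support for this is limited to pure standards, so measure the nitrate in each digest before fitting the curve, and continue irradiating the core extracts.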